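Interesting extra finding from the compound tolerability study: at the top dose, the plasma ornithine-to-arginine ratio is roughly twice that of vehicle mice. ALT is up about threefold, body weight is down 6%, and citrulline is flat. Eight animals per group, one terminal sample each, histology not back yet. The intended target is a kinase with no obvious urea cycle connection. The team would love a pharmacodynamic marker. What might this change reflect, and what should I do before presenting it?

Liver injury is my first bet. Hepatocytes are rich in arginase 1, which leaks out alongside ALT and converts arginine to ornithine, both in the circulation and in the tube. Flat citrulline fits that. Conversion can continue in mouse blood even on ice, so an equal wait before spinning could inflate the ratio more at the top dose. Hemolysis or slower processing of the top-dose samples comes next, followed by reduced food intake, given the weight loss. An on-target effect is possible, but these data don't establish one.

Before presenting, plot arginine and ornithine separately, then plot the ratio against ALT for each mouse, looking within groups. Check hemolysis, collection order and time to spinning. If plasma remains, measure arginase activity and GLDH or miR-122. Raised arginase tracking liver markers in unhemolyzed samples would strongly support leakage. Get the histology if you can, though clean sections wouldn't exclude mild injury. If the blood waited, the size of any bias is uncertain, so confirm the ratio in immediately separated plasma before treating it as a circulating change.

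To test it as a pharmacodynamic marker, sample early at doses that engage the kinase without raising ALT. Alternate groups, collect into chilled EDTA with an arginase inhibitor such as nor-NOHA, and spin each tube immediately. Quick-freeze the plasma and deproteinize promptly on thawing. A structurally unrelated inhibitor, an inactive analog and pair-fed controls would help separate target, toxicity and feeding effects. Phosphorylation of a direct substrate is a better marker candidate.

For now, I'd describe it as "an exploratory increase in the ornithine-to-arginine ratio at a dose that also raised ALT, possibly reflecting liver injury and conversion after collection, with histology pending."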